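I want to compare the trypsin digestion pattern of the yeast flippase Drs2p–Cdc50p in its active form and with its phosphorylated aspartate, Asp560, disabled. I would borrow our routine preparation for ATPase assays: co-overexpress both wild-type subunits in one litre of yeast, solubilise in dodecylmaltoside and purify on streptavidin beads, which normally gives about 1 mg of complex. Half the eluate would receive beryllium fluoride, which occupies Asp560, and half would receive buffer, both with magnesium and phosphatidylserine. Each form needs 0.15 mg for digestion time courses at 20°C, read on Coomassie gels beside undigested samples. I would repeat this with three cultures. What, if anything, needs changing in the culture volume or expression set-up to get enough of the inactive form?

The amount required follows from how the inactive form is made. An Asp560 mutant would need its own culture and might express or purify poorly. Here, both forms come from one wild-type eluate and the inhibitor is added after purification, so inactivation cannot affect expression, assembly or recovery from the beads.

A normal litre gives about 1 mg of complex, or 0.5 mg per half. Against a requirement of 0.15 mg, this is more than a threefold margin. Even half the usual yield would give 0.25 mg per form, leaving enough for undigested lanes of a few micrograms each. Each of the three cultures therefore supplies its own paired comparison.

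There could still be too little inactive protein if much of the treated half escaped inhibition. Beryllium fluoride binds at the catalytic aspartate as a phosphate mimic and requires magnesium, which is supplied. Half a milligram of a roughly 200 kDa complex is only about 2.5 nmol, so ordinary inhibitor concentrations provide a large excess. Binding is reversible, but the plan includes no step that removes the inhibitor before digestion, and no further purification in which protein would be lost.

A changed pattern could also mislead if the treatment inhibited trypsin itself. However, trypsin is a serine protease with no phosphorylated intermediate for beryllium fluoride to mimic, and both halves share the same detergent, magnesium and lipid. A difference would therefore be expected to reflect the flippase being held in an E2P-like conformation with Asp560 occupied.

Nothing needs changing in the culture volume or expression set-up. One litre of the routine wild-type culture per replicate, split as planned, should provide ample material for both forms.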